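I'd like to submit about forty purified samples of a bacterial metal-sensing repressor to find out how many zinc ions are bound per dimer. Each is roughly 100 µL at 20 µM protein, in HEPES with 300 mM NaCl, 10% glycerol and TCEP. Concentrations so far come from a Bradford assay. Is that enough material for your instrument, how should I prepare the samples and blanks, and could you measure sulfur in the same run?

Yes, that should be enough for ICP-MS, though the facility running it will need to confirm its minimum volume and sulfur capability. Assuming 20 µM monomer, diluting 80 µL to 2 mL gives about 26 µg/L zinc at one zinc per dimer, comfortably above a clean blank.

Sulfur can be measured in the same run, ideally on a triple quadrupole or sector-field instrument. It gives protein concentration from the cysteine and methionine count, more reliably than Bradford, but the sulfur in HEPES would swamp it.

1. Exchange into Chelex-treated 20 mM Tris with 150 mM NaCl, or ammonium acetate if the protein tolerates it. TCEP is fine, but avoid DTT and sulfate. Use two spin desalting passes, bearing in mind that weakly bound zinc may be lost.
2. Digest in about 100 µL of trace-metal-grade nitric acid with heating, then dilute to 2 mL in metal-free polypropylene.
3. Include at least three blanks of the original buffer taken through every step, which also reveal HEPES carryover, plus a zinc spike and a standard such as carbonic anhydrase.
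4. Send two or three samples first, with the sequence including tags.

If exchange isn't practical, measure zinc alone against matched buffer and calibrate your Bradford by amino acid analysis of one sample.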